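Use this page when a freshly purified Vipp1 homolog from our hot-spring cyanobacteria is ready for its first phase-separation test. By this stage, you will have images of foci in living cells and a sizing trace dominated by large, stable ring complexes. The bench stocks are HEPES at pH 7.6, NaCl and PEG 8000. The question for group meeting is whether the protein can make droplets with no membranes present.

1. Take the rings apart with urea before any PEG or salt goes in, and keep urea present throughout. Added directly, crowder can clump rings whose flexible segments are locked in place, hiding the subunits' ability to condense.
2. Set the dose beforehand on spare aliquots. Light scattering should show dissociation, and circular dichroism should show a surviving core, although some helicity will go. Go no higher than necessary, because urea also opposes droplets. A core that unfolds first rules this method out.
3. If the dose is 3 M, combine 10 µL of 64 µM protein in 4 M urea with 10 µL of 2 M urea, 200 mM NaCl and 20% PEG, both in 20 mM HEPES. The two urea contributions average to the target.
4. View after fifteen minutes at room temperature, next to protein in buffer, in urea, and in PEG with salt. Turbidity alone would count aggregates as successes.
5. Check an assembly-deficient variant in urea-free PEG and salt, since droplets there show that denaturant is unnecessary.
6. Report droplets as a capacity to condense. The cellular foci need their own evidence.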